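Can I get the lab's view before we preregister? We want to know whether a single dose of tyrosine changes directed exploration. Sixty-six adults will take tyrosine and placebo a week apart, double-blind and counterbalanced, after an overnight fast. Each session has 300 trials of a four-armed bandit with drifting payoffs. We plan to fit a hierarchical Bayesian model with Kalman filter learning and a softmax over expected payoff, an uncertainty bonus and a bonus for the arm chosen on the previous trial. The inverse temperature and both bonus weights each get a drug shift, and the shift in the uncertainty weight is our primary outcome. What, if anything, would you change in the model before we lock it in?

The primary outcome is a change in how strongly uncertainty attracts choice. In a drifting bandit, the Kalman filter's uncertainty about an arm grows while it goes unchosen, so the most recently chosen arm is usually the least uncertain. Any tendency to repeat therefore resembles uncertainty aversion. The previous-choice bonus, with its own drug shift, addresses this, and the temperature shift allows for changes in general noisiness.

Sixty-six people with 300 trials per session is a reasonable basis for a hierarchical within-person estimate. Many more trials would add fatigue and outlast the dose. A week is ample for tyrosine to clear, and counterbalancing keeps practice from lining up with treatment.

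The remaining fixed quantity is the memory of the repetition bonus, which is exactly one trial. With no memory, all stickiness would load negatively on the uncertainty weight. With one trial, immediate repeats are absorbed, but a pull toward an arm chosen two or five trials ago is not. Those arms also have low uncertainty, so the leftover habit still lands on the primary parameter. If tyrosine changed that longer habit, the model could report a change in directed exploration. Placebo comparison would not cancel it, because it would itself be a drug effect.

A longer memory has a cost, since a fading choice trace overlaps with uncertainty and can widen the interval. However, they are not identical. The trace accumulates over repeated choices, whereas uncertainty drops sharply after one observation and then changes little. An estimated decay can also collapse to the present model if one trial is enough.

I would replace the previous-choice bonus with an exponentially decaying choice trace, letting its weight and decay shift with drug, and keep the uncertainty shift as primary. Before locking it, run one recovery simulation at the planned sample size, including cases where tyrosine alters only habit or only exploration, to confirm that they separate. I am fairly confident this makes the result more interpretable, though whether tyrosine affects longer habits remains unknown.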